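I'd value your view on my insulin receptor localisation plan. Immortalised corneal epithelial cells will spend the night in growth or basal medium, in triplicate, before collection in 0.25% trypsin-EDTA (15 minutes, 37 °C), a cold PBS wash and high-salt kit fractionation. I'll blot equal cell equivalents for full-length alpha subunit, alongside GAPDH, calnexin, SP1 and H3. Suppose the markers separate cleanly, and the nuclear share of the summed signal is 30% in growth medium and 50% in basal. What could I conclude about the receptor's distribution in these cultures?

Clean markers would tell you that the fractionation worked, so I'm thinking about what receptor is left by the time you fractionate. The alpha subunit is entirely extracellular, and it is readily cut by trypsin. Fifteen minutes in 0.25% at 37 °C should remove much of the full-length alpha on the surface, while receptor inside intact cells is protected. GAPDH, calnexin, SP1 and H3 are protected too, so they would look fine regardless.

That means your summed signal is mostly the intracellular pool, and both nuclear shares will be inflated. Could the comparison survive, since both groups get the same harvest? It could if they had similar proportions on the surface, but that is just what the medium is likely to change. Withdrawing insulin and other growth factors tends to reduce internalisation and leave more receptor exposed.

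Let me try some illustrative numbers. Of 100 receptors in growth medium, suppose 15 are nuclear, 35 are elsewhere inside and 50 are on the surface. Remove the surface pool and you measure 30% nuclear. In basal medium, suppose 15 are nuclear, 15 are elsewhere inside and 70 are on the surface. Now you measure 50%, although the true nuclear share is 15% in both. Loading equal cell equivalents lets you compare the nuclear bands directly, which is useful, but it cannot restore the missing part of the total.

I would wash the cells cold on the dish and scrape them into buffer with protease inhibitors, then add a plasma membrane marker such as Na/K-ATPase to check the nuclear fraction. Whole-cell lysates from scraped and trypsinised cultures would show how much you were losing.

As planned, you could conclude only that more of the trypsin-surviving receptor, proportionally, is in the nuclear fraction in basal medium. You could not infer the distribution in the cultures, or a shift into the nucleus.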